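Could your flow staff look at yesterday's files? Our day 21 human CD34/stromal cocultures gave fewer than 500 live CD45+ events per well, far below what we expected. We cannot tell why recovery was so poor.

Please send the FCS files, including controls, with your panel, CD34 source, feeder type, seeding numbers, harvest method and fraction acquired. The first thing to check is whether the cells were lost or never grew.

- If wells had plenty of round cells, suspect harvest losses. Collect the supernatant, dissociate the stroma thoroughly and then filter, since clumps trap human cells.
- If wells looked sparse, suspect poor input viability, failing feeders or cytokines. Include a cord blood control. In dendritic cell cultures, non-mobilised adult blood progenitors may grow better with human marrow stromal cells replacing parental OP9, though labs differ, so compare both.
- If the files contain many events, plot ungated human CD45 against viability, then check scatter gates, compensation and time for clogs. Stromal events can also trigger the stopping count early.

Next time, photograph wells, add counting beads and spike a feeder-only well with known PBMC numbers to test recovery and staining together.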